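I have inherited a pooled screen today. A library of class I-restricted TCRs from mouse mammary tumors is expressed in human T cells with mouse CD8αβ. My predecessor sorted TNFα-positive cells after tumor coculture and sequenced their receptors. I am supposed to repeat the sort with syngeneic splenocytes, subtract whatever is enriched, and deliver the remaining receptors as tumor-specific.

My subtraction only works if self-reactive cells land in the collection tube. With the weaker stimulus that spleen probably provides, they could degranulate yet stay outside my TNFα gate. Deeper sequencing would never recover them. I need CD107a as the main sorting marker.

I'll add its fluorescent antibody when I mix the library with dye-labeled splenocytes, running fresh and cultured targets separately. Brefeldin A and monensin go in after an hour. At five hours I'll stain, gate viable dye-negative cells with mouse TCR and CD8, and collect all four CD107a/TNFα quadrants. Read frequencies weighted by quadrant cell counts will estimate each receptor's responding fraction.

I also need replicates, a medium arm and irrelevant TCRs spiked in. I'll flag receptors that repeatedly beat the higher background by three control standard deviations on either marker, then retest weak ones individually with class I blocked.

This gap rests on sparse evidence, so I'll check it with a known TCR and titrated peptide. Only well-represented double negatives stay on my provisional list, assuming those controls work.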